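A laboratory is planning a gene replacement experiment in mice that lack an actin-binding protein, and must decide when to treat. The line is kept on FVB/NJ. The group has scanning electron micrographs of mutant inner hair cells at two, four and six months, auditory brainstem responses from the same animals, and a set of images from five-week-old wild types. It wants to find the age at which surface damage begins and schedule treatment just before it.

First collect wild-type FVB/NJ cochleas at two, four and six months, and image the same cochlear positions as in the mutants. The treatment date depends on this comparison because the normal surface changes. Cuticular plates that are regular at one to two months can enlarge and acquire a small knob by about four months, then overhang supporting cells by six. Judged against five-week-old animals, normal change could look like disease beginning at four months.

Next, write scoring criteria from each control group. Keep the viewing angle constant, and record apical area and knob presence separately. Revise any criterion that flags many older wild types, since it is probably detecting age.

Where a bulge remains ambiguous, examine radial sections by transmission electron microscopy. Surface images alone may not distinguish an older normal plate from a swollen one. The normal plate stays dense and homogeneous, even in an overhang. A pathological plate may be discontinuous or pushed to the cell border, with the apex protruding into the scala media.

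Cross-check by confocal microscopy. Actin and spectrin normally fill the plate except at the former kinocilium site, and microtubules surround it. Central gaps containing microtubules indicate remodeling. This distinction is established only up to two months, so confirm it in the older controls.

Finally, calculate affected cells divided by cells examined, once for plates and once for bundles. Plot each fraction against the loss of brainstem response amplitude at the corresponding frequency. Bundle damage may follow hearing loss when plate shape does not, so good hearing cannot certify an unchanged surface. Schedule treatment before mutants first depart from controls of their own age. If they already differ at two months, sample earlier.

The normal change is known from only one colony, and its size, cause and exact onset are unsettled. Confirm it locally, and do not extend it to other strains or outer hair cells.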